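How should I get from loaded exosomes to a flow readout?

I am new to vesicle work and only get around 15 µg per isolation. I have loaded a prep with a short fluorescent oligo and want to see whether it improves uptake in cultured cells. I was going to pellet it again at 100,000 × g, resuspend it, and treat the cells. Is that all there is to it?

Best answer: You could end up calling a working carrier a failure. At 15 µg, that one extra spin may take away practically all the vesicle-associated label, most likely through poor recovery.

Until you have shown that your prep survives cleanup, put everything in the loading tube on the cells. Alongside it, run vesicle-free wells with the same total oligo, buffer, and final volume. Wait four hours, wash the cells, and read both. Subtract the oligo-only fluorescence from the vesicle wells' fluorescence, and the remainder estimates what your vesicles add.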